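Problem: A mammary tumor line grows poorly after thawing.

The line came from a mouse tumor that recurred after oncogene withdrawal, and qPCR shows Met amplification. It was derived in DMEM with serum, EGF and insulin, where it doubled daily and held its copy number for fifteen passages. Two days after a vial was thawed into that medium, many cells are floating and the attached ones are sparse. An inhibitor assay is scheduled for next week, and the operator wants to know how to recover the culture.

Treat this as poor recovery from freezing. A stalled Met-amplified culture can sometimes be short of HGF, the receptor's ligand, particularly when it has just been separated from tumor stroma. Such cells need HGF from their first plating, and drug tests with and without it. Experience varies from lab to lab, so check the line's own history. Here, fifteen passages of brisk growth with stable amplification show that added HGF is unnecessary.

Follow the ordinary recovery steps:

1. Replace the medium to remove dead cells, and verify that it was made correctly.
2. Check incubator temperature and CO2, and test for mycoplasma.
3. Give the survivors several days, moving them to a smaller vessel if they remain sparse.
4. If they fail to recover, thaw another vial quickly at 37 °C, wash out the DMSO, measure viability and seed densely. Review the storage records if viability is low.

Postpone the assay until the former doubling time returns, then run it in the usual medium. Supplementing a ligand-independent line with HGF could weaken its inhibitor response.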